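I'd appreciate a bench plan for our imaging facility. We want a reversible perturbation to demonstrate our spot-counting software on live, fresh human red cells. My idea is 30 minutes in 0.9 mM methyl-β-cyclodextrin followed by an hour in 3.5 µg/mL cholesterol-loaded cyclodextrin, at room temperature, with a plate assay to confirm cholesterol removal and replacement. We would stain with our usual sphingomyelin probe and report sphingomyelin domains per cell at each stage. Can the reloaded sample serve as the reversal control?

It can. The time to distrust this add-back is when the result concerns cholesterol-enriched rim domains or passage through narrow filters, since neither recovers even though total cholesterol does. You are counting sphingomyelin domains, and those do come back with this regimen. The ordinary depletion and replacement design suits your purpose.

1. Wash the cells on the day of the draw and divide them into four tubes at equal cell density. Using one donation for the whole set keeps donor differences out of the comparison.

2. Keep one tube in buffer. Give another a cyclodextrin–cholesterol mixture that leaves content unchanged, so that you can see any effect of the reagent and handling.

3. Treat the remaining two with 0.9 mM methyl-β-cyclodextrin for 30 minutes at room temperature and wash them. Reload one with 3.5 µg/mL cholesterol-loaded cyclodextrin for 60 minutes. Stagger the starts so that no tube waits much longer than the others for the microscope.

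4. Wash all four tubes equally, then run the plate assay on a known number of cells from each. Divide each tube's cholesterol per cell by the untreated value. This bulk measurement is the proper way to document how much you removed and replaced.

5. Stain the remaining cells with your sphingomyelin probe. Keep the labeling time, temperature, mounting and acquisition settings the same throughout, so that differences in counts reflect the treatments.

6. Run the software with one fixed set of detection settings, and plot domains per cell beside cholesterol content. Expect both to be back near the untreated values after reloading.

There is no call to add a filtration rig or a cholesterol probe for this demonstration. Use the reloaded sample as your reversal control, and caption it as showing recovery of cholesterol content and sphingomyelin domains.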